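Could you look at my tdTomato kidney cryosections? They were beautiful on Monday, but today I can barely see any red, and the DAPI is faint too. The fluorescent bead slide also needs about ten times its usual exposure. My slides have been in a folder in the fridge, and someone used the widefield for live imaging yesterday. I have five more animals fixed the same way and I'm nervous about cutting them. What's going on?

My best bet is that the microscope was left in a different configuration and your sections are fine. Beads are very stable, so a tenfold loss there, together with dim red and DAPI, points to the shared light path. Live imaging often involves turning the excitation right down to protect the cells.

Put the bead slide on and check these in order, changing one thing at a time:

1. Look for reduced excitation. Restore the lamp or LED power, remove any neutral density filters, and open the fluorescence aperture diaphragm. A 10% setting or an ND 1.0 filter would explain your numbers exactly.
2. Check where the emitted light goes. Send 100% to the camera, pull out any DIC analyser or image splitter, and make sure the correct filter cube is fully seated.
3. Compare the camera settings with the metadata from Monday's images, including gain, binning, bit depth and display scaling. Reloading that configuration may fix everything at once.
4. Inspect the objective for dried medium or oil, clean it with lens tissue, and reset any correction collar for your coverslip, usually 0.17 mm. This is more likely if the image is also hazy.

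The quickest way to narrow it down is to look through the eyepieces. If the beads are as bright as usual, the problem is the camera port or settings. If they are dim there too, look at the illumination, filters and objective. It is also worth asking yesterday's user what they changed.

If nothing restores the beads, ask the facility manager to check the light guide, lamp alignment and output, and view a kidney slide on another microscope in the meantime.

Nothing here suggests a fixation problem, so go ahead with the other five animals once an old slide looks right again. Keep storing the slides cold and dark, save your own acquisition preset, and image the beads at fixed settings before each session.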